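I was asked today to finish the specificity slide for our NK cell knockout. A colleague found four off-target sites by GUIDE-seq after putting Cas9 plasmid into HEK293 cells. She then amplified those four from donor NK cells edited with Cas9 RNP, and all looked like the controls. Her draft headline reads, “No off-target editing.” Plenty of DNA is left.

All I can write today is, “No indels detected at four sites; others could be edited above our detection limit.” HEK293 cells chose those sites. Tagging misses some breaks, and NK cells given RNP may be most vulnerable somewhere else, even if they are edited less overall.

The leftover DNA lets me look. I'll list genomic matches with three or fewer mismatches in the guide's 19 PAM-proximal bases, pool them with her four, and deep-sequence them all in edited and matched control NK samples, whatever HEK293 showed. First I must confirm that she used our intended enzyme, dose and delivery.

Borderline sites get repeated in new donors. Real ones get retested with high-fidelity Cas9, alongside knockout efficiency and survival.

I have little evidence on how often this wider search pays off, so I need the measurement. The final slide gets both nomination routes, site counts per enzyme and sensitivity, with a footnote that the panel is incomplete and blind to large deletions and rearrangements.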